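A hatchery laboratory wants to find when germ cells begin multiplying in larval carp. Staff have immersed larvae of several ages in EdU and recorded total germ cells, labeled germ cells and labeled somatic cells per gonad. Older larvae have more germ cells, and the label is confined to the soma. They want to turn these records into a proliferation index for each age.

Germ cell numbers rise although none are labeled. Once migration into the gonad has ended, that increase requires division, and therefore DNA synthesis.

Consider how a labeled cell arises. It must replicate its DNA during exposure and incorporate enough analog to be seen. Thus, labeled fraction = replicating fraction × detection probability. Somatic labeling establishes only the somatic detection probability. If the germ cell probability is near zero, any amount of replication reads as none.

We therefore need a mark the cell makes itself, such as phospho-histone H3. Its yield depends on sensitivity and on how much of the cycle is scored. Raise the first with an HRP secondary and fluorescent tyramide, and widen the second by accepting nucleus-wide prophase signal. Co-stain for Vasa, count each cell once through the gonad, and calculate 100 × positive germ cells / all germ cells. Because G2 cells might contribute, this cannot yield a division rate.

The approach comes from larval zebrafish, where laboratories' findings are mixed. Validate it in carp with a no-primary control and wild types at ages when counts are climbing.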